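How much of an experiment happens before the drug acts? Chlamydia infection adds methyl marks to a cell's histones. Merely replacing the medium to deliver a compound reduces those marks, possibly by restoring enzyme cofactors, and leaves less for the compound to remove.

Narcoleptic mice have sudden spells of immobility. Fitting a brainstem tube and infusing plain vehicle can almost eliminate these, perhaps through stress, so a helpful drug can scarcely outperform its control. In each case, a preliminary step uses up the response.

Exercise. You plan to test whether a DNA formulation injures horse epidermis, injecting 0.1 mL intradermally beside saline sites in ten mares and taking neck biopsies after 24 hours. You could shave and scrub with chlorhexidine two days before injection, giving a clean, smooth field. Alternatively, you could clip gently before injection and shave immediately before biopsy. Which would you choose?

Solution. The options differ in what the controls endure beforehand. Preparation that pushes tissue towards the scored outcome leaves less contrast for treatment to create. Early shaving and scrubbing correspond to refeeding or surgery, although here the baseline rises, and a harmful formulation could look innocent.

Shaved, scrubbed horse skin can look normal yet contain microscopic ulcers and inflammation three days later. Choose clipping and late shaving, which should leave inflammation little time to develop. Because this is untested, also biopsy untouched and prepared, uninjected skin. Score blind, and if saline sites are ulcerated, do not interpret "no difference" as "safe".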